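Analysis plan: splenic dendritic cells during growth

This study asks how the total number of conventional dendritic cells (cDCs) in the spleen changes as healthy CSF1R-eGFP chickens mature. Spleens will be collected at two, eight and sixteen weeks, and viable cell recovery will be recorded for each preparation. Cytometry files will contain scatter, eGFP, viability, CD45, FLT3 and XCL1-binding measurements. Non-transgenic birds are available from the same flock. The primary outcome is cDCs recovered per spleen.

Total cDCs will be defined without reference to eGFP. Approximately a fifth of splenic cDCs can be reporter-negative or low despite undiminished surface CSF1R, so requiring eGFP would undercount them. That proportion is thinly supported and may change with age, so no fixed correction will be applied.

Sequential gates will select broad leukocyte scatter, singlets, viable cells and CD45-positive cells. Viability gating is required because dead cells bind XCL1 without expressing XCR1. All retained events will be plotted as FLT3 against XCL1, and the FLT3-high XCR1-positive cluster will constitute total cDCs. A fluorescence-minus-one control will fix the XCR1 limit. The FLT3 limit will follow the bright cluster's lower edge, excluding dimmer macrophage-like cells.

The outcome will be calculated as (cDC events ÷ live singlet events) × viable cells recovered from the same preparation.

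Only then will each bird's cDCs be described by eGFP, against a non-transgenic control. Files lacking a negative or low minority will be checked for inherited eGFP gates and acquisition thresholds. Nearly all FLT3-high cells should bind XCL1.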